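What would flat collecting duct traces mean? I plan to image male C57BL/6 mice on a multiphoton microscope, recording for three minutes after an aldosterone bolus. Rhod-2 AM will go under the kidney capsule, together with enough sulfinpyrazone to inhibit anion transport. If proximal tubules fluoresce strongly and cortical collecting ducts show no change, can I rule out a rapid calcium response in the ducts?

Best answer: Most people would ask whether the cells pump the dye out, but your inhibitor already addresses that. I would ask whether it gets in. You are applying something outside a tissue and trusting it to reach an embedded target. Barriers differ from place to place, so a readily accessible control can work beautifully while the real target goes unseen.

Peptide producers face this when chromatography detects added standard but misses the peptide released by their bacteria, probably because that peptide is enclosed in vesicles. Your proximal tubules are the added standard. Your ducts could respond vigorously and still be scored as negative.

In fact, subcapsular Rhod-2 AM leaves mouse collecting ducts almost unlabelled, with or without sulfinpyrazone. Poor access is the likely explanation, though it is unproven, and flat traces would rule out nothing.

Use a sharp micropuncture pipette to infuse about 10 µM dye into a distal tubule or the interstitium beside it. A capsular blister means that you are too shallow. Wait 30 minutes, verify cytoplasmic labelling in the ducts themselves, and finish with local ATP as a positive control. Once loaded, flowing ducts can flash to about three times baseline without any hormone, so record three minutes beforehand too, and compare the change with vehicle controls.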